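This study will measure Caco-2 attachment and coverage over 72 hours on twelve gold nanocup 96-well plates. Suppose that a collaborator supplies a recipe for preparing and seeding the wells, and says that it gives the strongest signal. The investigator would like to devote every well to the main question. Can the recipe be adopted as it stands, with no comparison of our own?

No, it needs one check, because results differ between labs. The recipe is nevertheless the right starting point. On nanocup plates, polyethyleneimine (PEI) gives Caco-2 cells better attachment and more signal than bare gold, poly-L-lysine or collagen IV, and 20,000 cells give a strong, steady reading where 10,000 give a sparse one.

Wells and blanks will receive 50 µL of 100 µg/mL PEI for two hours at 37°C, followed by two sterile-water washes to remove the toxic free polymer. We will seed 20,000 cells in 100 µL.

The first plate will carry triplicates of PEI, bare gold and our customary coating at both 10,000 and 20,000 cells. For each well, we will subtract the mean of the cell-free blanks with the same surface. We will compare that corrected signal, imaged coverage and viability through 48 hours, and claim a benefit only at the size we measure.

If PEI improves signal and coverage with healthy cells, the other eleven plates will use it. Otherwise, they will use the surface that performs best here.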